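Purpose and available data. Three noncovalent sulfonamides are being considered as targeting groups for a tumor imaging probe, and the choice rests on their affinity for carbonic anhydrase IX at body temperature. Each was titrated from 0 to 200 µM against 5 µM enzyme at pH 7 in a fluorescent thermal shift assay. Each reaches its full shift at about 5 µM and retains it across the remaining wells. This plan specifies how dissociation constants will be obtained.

The primary fit will be anchored at each compound's first saturated point and the ligand-free Tm, T₀. Flatness beyond 1:1 departs from equilibrium, perhaps reflecting sluggish release, and fitting it could overstate Kd ten- to twentyfold. We will therefore quantify active enzyme, add wells spanning 2.5–10 µM, and plot the later plateau without fitting it.

Total ligand Lt and protein Pt are related by:

Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

ln Ku(T) = −{ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]}/RT

Kd(T) = Kd(310) exp[(ΔHb/R)(1/T − 1/310)]

Units are molar and kelvin. Neither the unfolding parameters (ΔHu, ΔCp) nor the binding enthalpy (ΔHb) will float.

Anchoring has limited support, so we will also measure at pH 5, where binding weakens, using condition-specific unfolding parameters. Acceptance requires roughly twofold agreement in Kd,int = Kd,obs/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))], with pKs and pKz the sulfonamide and zinc-bound water pKa values.

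Agreement shows only consistency. Titration calorimetry at pH 10, where affinity should be nanomolar, will provide an independent check, since neutral-pH isotherms would be too steep.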